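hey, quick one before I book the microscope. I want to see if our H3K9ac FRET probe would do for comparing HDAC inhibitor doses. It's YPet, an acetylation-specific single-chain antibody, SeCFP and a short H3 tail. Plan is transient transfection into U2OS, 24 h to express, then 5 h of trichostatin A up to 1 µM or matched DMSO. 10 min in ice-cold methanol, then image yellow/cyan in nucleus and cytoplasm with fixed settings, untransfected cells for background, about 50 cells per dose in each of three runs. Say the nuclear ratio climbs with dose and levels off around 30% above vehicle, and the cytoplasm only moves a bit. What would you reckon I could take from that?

The first question is whether trichostatin A could shift the ratio without antibody binding. Expression changes largely cancel because both fluorophores share one chain, and differences in cellular pH or chloride disappear after fixation. A general effect on the fluorophores should also move the cytoplasm. Chromatin decondensation is specific to the nucleus, but is unlikely to shift a tethered pair's ratio by 30% on its own. A non-binding mutant would confirm that.

Methanol can dim fluorescent proteins and extract soluble probe, so the size of the response may differ from that in live cells. However, all doses receive the same fixation, and preferential retention of bound probe would still follow acetylation. Provided both channels remain well above background, fixation is unlikely to invent a graded, mainly nuclear response.

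The likeliest reading is that the probe reports dose-dependent H3K9 acetylation and will do for comparing doses over the rising part of the curve, under these fixed conditions. The small cytoplasmic change fits that reading, although the built-in H3 tail means some signal could reflect acetylation of the probe itself. The 30% is not a percentage increase in acetylation, and the plateau could be either maximal drug effect or probe saturation, so doses on it cannot be ranked.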